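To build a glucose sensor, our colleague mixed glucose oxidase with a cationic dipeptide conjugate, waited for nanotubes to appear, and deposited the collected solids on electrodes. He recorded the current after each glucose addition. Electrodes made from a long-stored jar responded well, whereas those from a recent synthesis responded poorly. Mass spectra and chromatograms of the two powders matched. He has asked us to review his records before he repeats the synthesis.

Another synthesis may disappoint him equally. His analyses establish chemical identity but reveal nothing about assembly. Stored powder can already contain nanotubes, while fresh material may expose the enzyme to more free monomer, which can be inhibitory. The key change is to finish the tubes and remove monomer before enzyme is present.

1. Assay the oxidase alone, with just-dissolved peptide, and with isolated tubes at the same peptide concentration. Examine both powders by electron microscopy. The effect is documented only for RubisCO, and its mechanism is unknown. If monomer proves harmless, his mixing order can stay.
2. Check that enzyme and scaffold have opposite charges at the working pH. This favors binding without guaranteeing it.
3. Briefly sonicate 10–20 mM peptide in compatible, enzyme-free buffer, and let it stand for three days at room temperature.
4. Centrifuge for one hour at about 400,000 g and 4 °C. Pour off the monomer-containing liquid and take up the tubes in new buffer.
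5. Add oxidase, hold for 16–20 hours at 4 °C, then pellet and resuspend.
6. Vary the enzyme concentration at about 0.8 mg/mL scaffold. Material sedimenting within five minutes at 8,000 g suggests precipitation. At low loads, 1 mg/mL serum albumin is worth trying, although its known benefit is on fibers.
7. Before coating electrodes, calculate recovery as total pellet activity divided by matched free-enzyme activity. Active loading equals pellet activity / (free-enzyme specific activity × scaffold mass).
8. Measure supernatant protein and activity. If neither is present but recovery is poor, consider inhibition, blocked active sites, or precipitation.
9. Verify that activity survives washes with up to 300 mM salt, and repeat with independent peptide batches.

He should not count on surface binding to improve heat tolerance or protect this large enzyme from proteases.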